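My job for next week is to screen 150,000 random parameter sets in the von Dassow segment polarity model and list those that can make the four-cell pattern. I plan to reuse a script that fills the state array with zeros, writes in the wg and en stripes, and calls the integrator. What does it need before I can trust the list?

I need a steady-state solve inside the parameter loop. For each set, I will fix EN and HH at zero, solve for ci, CI, CN, ptc and PTC, and copy the answer into every non-en cell, remembering the wg cell. The en cell gets zeros for those five.

As written, the script would throw away most sets that can pattern. Embryos already express ci and ptc when en comes on, and the solved start gives around six times the successes. Perhaps it avoids large early swings, or perhaps it just puts CN where en has to stay off. Neither explanation is proven, and my code is the same either way.

The rest is quick. I set wg to 1 in one cell, and en and EN to 1 immediately posterior to it. I equilibrate intracellular and extracellular WG for that stripe under transport and decay, probably a minor contribution, and leave the other species at zero.

Some promising sets will still fail, since the rescue is partial. I will write the new initializer first and run all 150,000 through it.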